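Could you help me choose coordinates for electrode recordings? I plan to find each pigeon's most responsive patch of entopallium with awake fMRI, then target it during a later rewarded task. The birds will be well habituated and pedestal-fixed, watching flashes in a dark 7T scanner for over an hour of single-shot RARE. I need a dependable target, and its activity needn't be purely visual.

Your coordinates will only be as good as the activation map, and habituated pigeons can close their eyes and seem to fall asleep in the scanner. Begin by filming light-only runs. Open eyes and steady responses mean you can map without rewards.

If the birds doze, let them drink. With your fixation and sequence, drinking leaves head motion and temporal signal-to-noise close to resting values. It hasn't been shown to give better maps, so verify on video that it keeps the eyes open.

With ethical approval, remove water the night before. Leave the lower jaw free and offer 0.2 ml for 1 s within each 2 s flash, requiring no response. Follow this with 28 s of darkness, and collect five runs of 30 trials. Find the responsive patch in run one and confirm it in the remaining four. Add some water-only trials to see whether drinking itself activates that patch.

Because flash and sip always coincide, label the map as light plus water. Register it to the bird's anatomy and aim for the center of the confirmed patch.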